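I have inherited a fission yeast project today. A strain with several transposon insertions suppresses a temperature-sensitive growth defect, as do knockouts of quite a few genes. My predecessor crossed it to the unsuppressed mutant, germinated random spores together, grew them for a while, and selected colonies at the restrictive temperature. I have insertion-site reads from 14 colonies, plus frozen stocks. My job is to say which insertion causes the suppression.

The usual move is to intersect the 14 insertion lists, but that assumes every survivor inherited the same suppressor. With so many genes able to mutate to suppression, the hot plates may also have picked out new mutants. Just one lacking the original insertion would remove the right answer, however deeply I sequenced it.

First, I need a working exception rate, e. I have no measurement, so I will start at 0.05. Strict intersection would then lose the insertion with probability 1 − 0.95^14, about half the time.

Second, I will choose how many absences to allow. I add the binomial terms C(14, j) × e^j × (1 − e)^(14 − j), starting at j = 0, until the total passes 95%. Allowing one gives 85%, and allowing two gives 97%, so my threshold is 12 colonies. An unlinked insertion inherited by half the spores clears that less than 1% of the time.

Third, I will check which colonies shared a culture. Noncarriers with matching insertion profiles could be one clone and should count as one possible event. I will rank the candidates without letting a perfect score push out a near miss, since a linked bystander can score perfectly.

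Fourth, I will type more colonies by PCR, verify the absences, and update e. Each noncarrier gets crossed to an original-suppressor strain of the opposite mating type, with tetrads dissected at the permissive temperature. An unlinked new suppressor should leave about a quarter of the spores temperature-sensitive, which excuses the exception. If sensitive spores never appear, the suppressors probably share a locus, and my candidate is in trouble.

Fifth, I will use recombinants to separate any linked insertions still in contention.

Finally, I will delete the favored gene in the unsuppressed mutant and test several isolates made without heat selection.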